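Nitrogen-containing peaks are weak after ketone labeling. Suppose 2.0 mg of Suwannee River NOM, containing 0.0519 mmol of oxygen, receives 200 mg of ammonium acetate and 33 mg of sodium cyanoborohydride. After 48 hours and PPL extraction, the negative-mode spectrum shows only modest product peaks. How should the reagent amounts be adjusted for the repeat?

Those masses amount to about 50 and 10 equivalents per sample oxygen, five times the recommended dose. In this material, such an excess can roughly halve the recovered nitrogen-containing signal, which makes an overdose resemble an underdose. Whether the loss arises in the reaction or in recovery and detection is unknown. On an unfamiliar material, compare a fifth of the recommended dose, the dose itself and five times it before increasing anything. For this sample, repeat at 10 and 2 equivalents, adding 40.0 mg of ammonium acetate and then, after 30 minutes, 6.52 mg of sodium cyanoborohydride.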